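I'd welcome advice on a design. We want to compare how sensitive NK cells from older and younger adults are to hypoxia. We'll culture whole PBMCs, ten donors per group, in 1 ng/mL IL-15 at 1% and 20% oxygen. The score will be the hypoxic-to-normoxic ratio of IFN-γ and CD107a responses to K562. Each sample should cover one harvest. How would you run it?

Your score will compress several days of change into one number. Whenever an early effect is gradually undone, a late number reflects the speed of the undoing as well as the size of the effect. In manganese tracing of mouse brain, a strongly labelled region can look faint the next day, probably because the tracer clears as its source runs dry.

In your cultures, the undoing probably comes from the denominator. Normoxic NK cells divide and make less IFN-γ, which raises the ratio without any recovery in hypoxia. If one age group proliferates faster, it could look resistant to low oxygen.

Harvest everyone on day 3. At that point both responses are suppressed in whole PBMCs, but by day 7 the CD107a ratio is near 1 and the IFN-γ ratio exceeds it. Confirm this first on both days with a few spare donors.

Add a division-tracking dye before seeding, and run the five-hour challenge at the assigned oxygen level. Report each background-subtracted arm beside the ratio, and compare IFN-γ at matched division counts. An age difference that shrinks on matching would point to proliferation. Any claim about killing needs target death measured directly, because it stays impaired after degranulation evens out.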